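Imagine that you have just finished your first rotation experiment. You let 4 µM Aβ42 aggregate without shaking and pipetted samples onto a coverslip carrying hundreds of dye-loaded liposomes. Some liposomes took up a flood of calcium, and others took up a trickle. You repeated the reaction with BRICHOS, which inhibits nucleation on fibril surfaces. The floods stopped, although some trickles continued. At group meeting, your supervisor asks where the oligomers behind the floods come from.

Your honest answer is that you cannot tell yet. A liposome stays dark whether an oligomer was never made or was made and then disarmed. Since blocking fibril surfaces leaves primary production going, a complete shutdown should put disarming on your mind.

So count floods and trickles separately, and ask when each appears. Across several starting concentrations, does it climb with fibril mass, or well beforehand? An early climb points to primary nucleation.

Now skip the lag by supplying about 2% seeds. Whatever dominates should be secondary. Then replace BRICHOS with a chemically unrelated blocker of the same step, and see which population falls. Lastly, give BRICHOS to a ready-made mixture to see which it disarms.

For recombinant Aβ42 on synthetic membranes, expect the floods to be mainly primary and the trickles mainly secondary, but require your tests to agree. Notice what that means. Ranking the populations by their sensitivity to BRICHOS would have given you the pathways backwards. With another protein or inhibitor, you must test afresh.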